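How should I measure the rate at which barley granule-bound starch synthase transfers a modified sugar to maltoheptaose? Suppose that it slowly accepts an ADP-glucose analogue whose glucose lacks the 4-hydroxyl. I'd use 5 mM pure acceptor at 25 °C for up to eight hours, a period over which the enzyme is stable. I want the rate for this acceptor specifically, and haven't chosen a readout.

Best answer: Enzyme decay is the obvious fear in so long an assay, but you have stability covered. A subtler issue with chain-building enzymes is that their products usually compete as substrates. If those react at a different speed, a bulk signal gradually stops representing the substrate you added. With ordinary ADP-glucose, this enzyme turns your seven-unit acceptor into an eight-unit one that reacts nearly three times faster and appears to be extended processively.

All of that requires a product that can be extended. Starch synthase attaches each new sugar to the 4-hydroxyl at the nonreducing end, and your analogue leaves none there. Each chain accepts one residue and stops, so every transfer is to maltoheptaose.

An ordinary ADP assay will do. Take timed aliquots, measure ADP by coupled detection, subtract the usual no-acceptor blank, and report the initial slope per milligram of enzyme.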